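A protein chemist would ordinarily assume that material leaving a sizing column at the four-subunit position has four subunits. Yet a six-subunit assembly can emerge there too, because compactness and dissociation affect its passage as well as mass.

Similarly, a fast gel band suggests that a DNA strand has cut itself. Salt can fold intact guanine-rich strands tightly enough to run at that same spot. Both separations give different objects the same address.

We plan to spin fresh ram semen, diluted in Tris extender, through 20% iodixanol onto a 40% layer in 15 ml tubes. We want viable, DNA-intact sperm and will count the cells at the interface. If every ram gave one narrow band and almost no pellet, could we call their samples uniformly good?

The claim rests on where cells stop, and unlike cells stop together whenever a method has no boundary between them.

| Shared position | Expected occupant | Possible other occupant |
|---|---|---|
| Column peak | Four subunits | Six subunits |
| Fast band | Cut DNA | Folded DNA |
| 20%/40% interface | Intact sperm | Damaged sperm |

A poor ram could therefore pass as good. Unlike DNA folding, this overlap calls for a finer separation.

Dead and DNA-fragmented stallion sperm float on 40% iodixanol, so it only cushions them. The useful division lies near 30% (1.163 g/ml). Stallion semen is therefore loaded at 30% between 40% and 20%, and harvested at the 20%/30% interface.

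For rams, treat those values as provisional. Spin semen over single layers of 20–60%, and choose as cushion the lowest concentration at which passage levels off. Then try lighter layers, starting with 30% and 20%, and assay viability and fragmentation in each band before choosing one.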